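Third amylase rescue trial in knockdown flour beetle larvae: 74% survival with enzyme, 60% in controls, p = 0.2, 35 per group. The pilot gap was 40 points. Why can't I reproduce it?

Most likely the pilot overestimated the effect, as small, promising pilots often do, and your repeats are too small to detect the real one. Your 14-point gap has a 95% confidence interval of roughly minus 7 to plus 36, so it fits both no rescue and a useful one. If 14 points is right, 35 per group reaches significance only about a quarter of the time.

Two real changes are also worth checking:

1. The knockdown may have weakened. With 60% of controls surviving, a 40-point gap would require every treated larva to live. If control survival has risen since the pilot, measure gut amylase activity, make fresh dsRNA and match the original larval age and flour.
2. The enzyme may have lost activity. Suspect this if treated survival has fallen while controls held steady. Assay the stock and some used diet, then replace the stock or refresh the food more often.

Before running more, analyse all three trials together with trial as a blocking factor, leaving out the pilot. If that remains inconclusive, run about 175 per group for 80% power at this effect size, split into blocks with the total fixed beforehand. Include larvae given an irrelevant dsRNA, because if they survive at only 80%, your 74% could already be most of the available rescue.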